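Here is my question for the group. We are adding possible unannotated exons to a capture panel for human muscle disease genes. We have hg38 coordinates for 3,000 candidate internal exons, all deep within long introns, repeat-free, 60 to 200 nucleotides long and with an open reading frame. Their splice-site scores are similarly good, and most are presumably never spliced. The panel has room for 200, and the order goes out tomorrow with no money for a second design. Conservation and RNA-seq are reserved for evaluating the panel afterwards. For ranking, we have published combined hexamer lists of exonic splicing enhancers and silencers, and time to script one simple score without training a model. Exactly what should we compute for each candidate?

We need the best 200 of 3,000 candidates, and splice-site strength, reading frame and repeats no longer separate them. The obvious score is enhancer hits minus silencer hits within each candidate, but I want to consider what the splicing machinery actually encounters.

The coordinates first become sequence, which must be read on the host gene's strand. That sequence then becomes hexamer counts. Raw totals would let length influence the ranking, so I need densities. Overlapping hits are not independent, but counting them all is a reasonable way to reward a strong cluster.

In the nucleus, though, the candidate is never presented alone. It is transcribed within a long intron, and the proteins that recognise these motifs can equally land on the neighbouring RNA. Enhancer-binding SR proteins generally help from inside an exon and can hinder from the adjacent intron. Many silencer-binding proteins repress from inside but can help define an exon from outside. The same hexamer can therefore count in opposite directions across the boundary.

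That matters for the ranking too. A candidate in a broadly purine-rich stretch could score highly without standing out from its surroundings, while a real exon in a silencer-rich region could look mediocre. Subtracting the flanking score addresses both problems, and the coordinates give us those flanks for free.

Subtraction adds noise, but 200 flanking bases should keep that tolerable. The branch point, polypyrimidine tract and donor would contribute their own compositional bias, so I would skip them. Neighbouring exons are too distant to intrude, and generic lists may miss muscle-specific regulation, but we cannot fix that by tomorrow.

I would compute enhancer hits minus silencer hits, divided by the number of overlapping hexamer windows, for the candidate, then subtract the same quantity for its pooled flanks. Use 100 bases on each side, from 140 to 41 bases upstream and 11 to 110 downstream, and order the 200 highest differences. Before submitting, check one minus-strand candidate by hand. I am fairly confident this will beat random selection, and moderately confident it will beat the exon-only score, though many selected candidates may still never be spliced.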